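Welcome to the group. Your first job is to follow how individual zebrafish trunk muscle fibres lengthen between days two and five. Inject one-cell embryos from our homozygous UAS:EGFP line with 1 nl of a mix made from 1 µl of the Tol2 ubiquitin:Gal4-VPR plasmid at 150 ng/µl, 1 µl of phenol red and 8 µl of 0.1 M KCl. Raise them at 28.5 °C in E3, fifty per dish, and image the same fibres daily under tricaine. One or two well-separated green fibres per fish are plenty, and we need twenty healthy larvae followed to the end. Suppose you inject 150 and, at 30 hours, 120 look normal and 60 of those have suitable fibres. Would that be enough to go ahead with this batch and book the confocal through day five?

I need twenty of sixty, so I can lose two thirds of the suitable fish. Is there anything that would cost me that many after 30 hours?

The mix contains no transposase, so the plasmid will mostly stay unintegrated and be diluted in dividing cells. But differentiated muscle fibres do not divide, EGFP is stable, and I only need signal until day five. Patchy inheritance is also what gives me isolated fibres. UAS silencing is mainly a problem across generations, and these fish have already shown that their reporter works.

A strong, ubiquitously driven activator could be toxic. The tenfold dilution gives 15 ng/µl, however, so each embryo receives 15 pg, a modest dose. With 80% looking normal and only sparse labelling in the ones I would choose, I have no grounds to predict widespread late deaths or fibre loss. More fibres may turn green as EGFP accumulates, but fibres stay within their myotome, so somite number and position should let me find the originals. Pigment may obscure a few, though much of the flank remains accessible at these ages.

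Brief daily tricaine is normally well tolerated, fifty per dish is an ordinary density, and the yolk supports larvae through day five. Repeated mounting will probably cost some fish, but hardly forty. The practical requirement is simply that I know which larva and which fibre I am returning to each day.

Yes, I am confident this batch is enough, and I would book the confocal through day five. I would move the selected larvae into individually numbered wells and start imaging about thirty to thirty-five on day two, so that ordinary losses still leave twenty complete series.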